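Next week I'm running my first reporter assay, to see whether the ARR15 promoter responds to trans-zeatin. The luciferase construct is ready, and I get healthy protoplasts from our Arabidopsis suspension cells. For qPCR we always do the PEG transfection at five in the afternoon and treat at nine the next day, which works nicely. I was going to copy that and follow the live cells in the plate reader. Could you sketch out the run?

Move everything into one day. Endogenous transcripts remain inducible after 16 hours, which is why your qPCR works. The reporter plasmid, though, spends those hours making luciferase without hormone. That stockpile is the likely reason an overnight rest can mask most of the response, and normalizing to starting values won't recover it.

Finish your washes at 09:00 and hold the cells near 25°C. At 15:00, distribute each transfection into at least four mock and four treatment wells, add D-luciferin to 200 µM, and begin reading every 5 minutes. At 16:00, add trans-zeatin to 1 µM, or solvent, and restart immediately. Let the reader run for up to 10 hours.

Confirm that the baselines matched, then take the area under each curve from 16:00 onward. Give both the treated-to-mock ratio and the difference.

Six hours is a starting point drawn from one cell culture. As this promoter is new to you, also try 4 hours, 8 hours and overnight, and judge by the treated-mock gap relative to well-to-well noise.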